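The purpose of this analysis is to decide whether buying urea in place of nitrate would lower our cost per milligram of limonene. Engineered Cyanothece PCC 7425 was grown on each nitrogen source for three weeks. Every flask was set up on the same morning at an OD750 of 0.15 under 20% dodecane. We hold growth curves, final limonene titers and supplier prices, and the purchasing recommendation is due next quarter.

A cost calculated from these titers would blame urea for losses partly caused by the solvent. Dodecane is nearly harmless on nitrate but inhibits dilute urea cultures, sacrificing more limonene than early trapping saves.

We will first repeat both media in triplicate, adding dodecane at inoculation, at 72 hours or never. Dividing overlaid growth by overlay-free growth will isolate the inhibition. Each medium will then be costed at whichever timing recovers the most limonene per litre of culture. Evidence for the delay is limited, and urea may still yield only half as much as nitrate, or less.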